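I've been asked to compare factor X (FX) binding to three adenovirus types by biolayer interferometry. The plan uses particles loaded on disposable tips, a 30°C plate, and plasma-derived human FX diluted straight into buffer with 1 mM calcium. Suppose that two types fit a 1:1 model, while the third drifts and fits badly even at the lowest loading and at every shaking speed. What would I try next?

Mass transport is the usual suspect, but that should ease with lighter loading or faster shaking. What remains unexamined is a bought protein that I know only by name and concentration. Purification leaves differences that neither reveals, and their effects get mistaken for biology. Alpha-1-antitrypsin products at equal concentrations differ in making blood cells release anti-inflammatory activity, probably because manufacture alters a thiol.

My hidden variable could be the protease factor Xa, and I might wrongly give the third vector a complicated binding mechanism. In surface plasmon resonance, traces of Xa in plasma FX upset some adenovirus types but not others. On this instrument it is only a suspicion.

So I would split the FX, give half 125 µM GGACK, a covalent Xa inhibitor, for 30 minutes on ice, and mock-treat the rest. After dialyzing them separately, I'd compare them on freshly loaded tips, since any cleavage would be permanent. If only inhibited FX behaves, I'll remeasure all three types with it.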